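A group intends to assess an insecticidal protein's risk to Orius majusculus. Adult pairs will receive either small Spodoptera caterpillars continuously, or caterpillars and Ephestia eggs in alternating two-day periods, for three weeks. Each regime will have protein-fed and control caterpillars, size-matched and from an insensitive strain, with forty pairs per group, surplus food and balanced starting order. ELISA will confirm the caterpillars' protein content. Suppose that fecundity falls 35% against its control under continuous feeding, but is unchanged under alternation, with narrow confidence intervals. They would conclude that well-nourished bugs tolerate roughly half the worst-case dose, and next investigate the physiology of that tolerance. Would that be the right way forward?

The protein passes from diet into caterpillars, where ELISA will confirm its presence. Using an insensitive strain and matching sizes makes sick or stunted prey an unlikely explanation for the 35% fall, and the separate controls account for the general nutritional benefit of eggs. The continuous result is therefore reasonable evidence of harm.

The next transfer, from caterpillar to bug, happens only if the bug feeds, and nothing measures it. Under continuous provision, the bugs must eat caterpillars or starve. Under alternation, they have another option. Ephestia eggs are rich, immobile and undefended, whereas caterpillars struggle, and an adult that has fed to satiation on eggs can plausibly get through two days while eating little. Much of the protein could thus leave the arena in uneaten or barely consumed prey. Offering caterpillars for half the time might deliver half the dose, or almost none.

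Surplus food does not prevent this, since it permits gorging on eggs. Balanced starting order affects mainly the first period. Control bugs could skip caterpillars in the same way, leaving both alternating groups with equal fecundity supported by eggs. Narrow confidence intervals would then describe precisely a comparison between two nearly unexposed groups.

Only after ingestion could the protein be degraded, excreted or withstood, and these are the processes that a physiological investigation would examine. It could spend months explaining tolerance of a dose that was never swallowed.

The group should withhold that conclusion and first measure intake under both regimes over a few complete cycles. Prey mass consumed, corrected against caterpillars held without predators and multiplied by protein concentration, would estimate the dose. Kills alone would mislead because Orius can abandon partly drained prey. If alternating bugs ingest about half as much, tolerance of that dose is supported and worth pursuing, although a simple dose threshold could explain it as well as nutrition. If they ingest far less, the result should be reported as reduced exposure when alternative prey is available, and the physiology project dropped.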